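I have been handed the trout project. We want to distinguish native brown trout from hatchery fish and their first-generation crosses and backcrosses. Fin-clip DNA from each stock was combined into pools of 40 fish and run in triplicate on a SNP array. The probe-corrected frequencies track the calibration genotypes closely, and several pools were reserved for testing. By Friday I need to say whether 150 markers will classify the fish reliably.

Pooled array frequencies can exaggerate divergence despite excellent calibration, possibly because rare alleles read as absent. My reserved pools share that bias. Evidence on its size is thin, so I'll type some fish both ways and compare Fst against the same reference stock. Before simulating, I'll replace 0 and 1 with 0.025 and 0.975. For each pooled frequency f, I'll keep the first Beta(200f, 200(1 − f)) draw lying closer to the other stock's frequency. Panel Fst should fall by at least the inflation I measured. Otherwise, I'll lower the 200.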